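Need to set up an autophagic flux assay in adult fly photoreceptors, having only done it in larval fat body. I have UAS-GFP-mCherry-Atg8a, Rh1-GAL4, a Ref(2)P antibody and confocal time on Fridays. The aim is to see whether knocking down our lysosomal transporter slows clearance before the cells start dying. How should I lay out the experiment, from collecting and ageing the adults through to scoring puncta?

I would run a reporter time course, with Ref(2)P as an independent readout, and stagger collections so that every age reaches the same Friday session.

1. Cross Rh1-GAL4 with the reporter to both your RNAi and a matched control RNAi, keeping UAS number and eye colour equal. The driver acts in R1 to R6 from late pupal life, so knockdown may take several days.
2. Collect one sex over 24 hours and age at 25°C on a 12:12 cycle, flipping every two to three days. Measure brightness at the vials and keep it consistent, since light drives rhodopsin turnover and adds to the lysosomal load.
3. Pilot with phalloidin to find when rhabdomeres deteriorate. Try room light and brighter days, say 2,000 lux, since some lysosomal defects show in room light while others may need more. Sensitive genotypes can degenerate within days despite dark nights, so dim or shorten the exposure if damage comes too early. Then choose one brightness and three ages before damage, perhaps 3, 7 and 14 days. Aim for ten flies per group from each of three independent crosses.
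4. Dissect at a fixed hour on Thursday. Fix in 4% formaldehyde for 30 to 45 minutes, wash well to remove fluorescent eye pigment, add far-red phalloidin and mount with spacers. Skip the starvation you used for fat body, since you want basal clearance.
5. Image native fluorescence sequentially at 63x, with 0.3 to 0.5 µm steps and constant settings and depth. Avoid anti-GFP, which also detects quenched protein. Fixation can restore some GFP signal, so compare a few unfixed retinas first.
6. Segment mCherry puncta blind, recording number per ommatidium, size and the fraction that are GFP-positive. Average about 20 ommatidia to give one value per fly.
7. Stain reporter-free knockdown and control retinas for Ref(2)P, because extra Atg8a can alter turnover.

A higher double-positive fraction with rising Ref(2)P supports impaired fusion or acidification. More red-only puncta with stable or falling Ref(2)P suggests induction, whereas swollen red-only structures with rising Ref(2)P suggest poor digestion despite acidification. Syx17 RNAi makes a useful blocked control.

Snapshots only imply a rate, so if the result is ambiguous, feed chloroquine at about 10 mM for two days, first confirming that it works in controls. Less additional accumulation in the knockdown supports reduced flux. Confirm any hit with a second RNAi line.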